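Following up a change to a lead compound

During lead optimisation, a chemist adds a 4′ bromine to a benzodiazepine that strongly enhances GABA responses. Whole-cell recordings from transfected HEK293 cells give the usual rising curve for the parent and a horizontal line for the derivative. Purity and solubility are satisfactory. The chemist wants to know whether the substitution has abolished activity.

The derivative may still potentiate while an inhibitory action elsewhere offsets the gain. To separate these effects, occupy the benzodiazepine site with 3 µM flumazenil and record the entire curve again, from about 1 nM to 3 µM, at EC10 GABA.

Divide each response by the response to GABA plus flumazenil, adjusting against time-matched controls. A reproducible, concentration-dependent decline below 1 reveals inhibition that the horizontal line concealed.

Halogens at 4′ raise this suspicion, although precedents are few. As a check, the derivative alone should inhibit receptors without a working benzodiazepine site.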